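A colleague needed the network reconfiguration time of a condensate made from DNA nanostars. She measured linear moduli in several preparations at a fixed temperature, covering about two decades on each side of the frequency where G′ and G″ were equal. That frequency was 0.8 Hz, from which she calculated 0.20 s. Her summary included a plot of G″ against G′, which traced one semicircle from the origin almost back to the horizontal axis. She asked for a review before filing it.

The calculation is appropriate and can be filed as it stands.

A reviewer's concern with a crossover time is that many condensates relax through both fast conformational motion and slower network rearrangement. If the fast contribution to viscosity exceeds roughly a quarter of the slow contribution, the crossing mostly reports the fast process. Both moduli then need a two-component fit to recover the slower time.

Her plot of G″ against G′ settles that question. A single semicircle that starts at the origin and returns toward the axis is the signature of one Maxwell relaxation. A fast component large enough to displace the crossing would distort the arc, add a second one or lift its far end into a rising tail. Her sweep is wide enough to reveal those features, and none appears.

With one mode, the inverse angular crossover frequency equals the relaxation time. She also converted the units correctly, since 1/(2π × 0.8 Hz) is about 0.20 s. She should report that value with the temperature and the variation among preparations.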